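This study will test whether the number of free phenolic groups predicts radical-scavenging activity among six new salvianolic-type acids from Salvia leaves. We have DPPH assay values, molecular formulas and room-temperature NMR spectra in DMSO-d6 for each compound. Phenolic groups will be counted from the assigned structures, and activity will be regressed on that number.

Initial C–H counts will be treated as minimums. Aromatic and oxymethine peaks can broaden beyond detection in otherwise sharp spectra, and assigning their hydrogens to hydroxyls would inflate our predictor. Wherever observed signals do not satisfy the formula, we will add a few microlitres of D2O, repeat the proton spectrum and include any emerging peaks. Remaining gaps will prompt warm HSQC and HMBC, starting at 328 K. Because precedent is sparse, we will verify each assignment against its formula. Only then will we fix ring substitution, count phenolic groups and fit the regression.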